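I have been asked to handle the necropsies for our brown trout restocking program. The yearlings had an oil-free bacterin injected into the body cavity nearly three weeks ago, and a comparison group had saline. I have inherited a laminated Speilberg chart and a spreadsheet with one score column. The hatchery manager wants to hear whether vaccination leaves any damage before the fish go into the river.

One column won't do. That chart reaches pigment only at grades 5–6, and rainbow trout can have pigment without adhesions after oil-free bacterin. The evidence is slim and brown trout may differ, so I'll check against our saline fish.

I'll rate adhesions and pigment independently, using 0–3 for none, single, moderate and extensive, and inspect the fat under the puncture. Even those ratings miss fluid and fibrin. I must therefore note swollen bellies before opening, record free fluid, and order martius scarlet blue sections of injection sites and organs, including normal-looking ones.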